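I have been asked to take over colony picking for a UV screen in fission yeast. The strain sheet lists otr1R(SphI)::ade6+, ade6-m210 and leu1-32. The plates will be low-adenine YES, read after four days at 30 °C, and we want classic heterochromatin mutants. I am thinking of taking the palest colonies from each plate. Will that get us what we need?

A hit list hastily restricted to distinctly pink colonies would miss the mutants I want. That shade is the target with ade6-DN/N, where complete heterochromatin loss stays pink and taking only whites discards it. My strain carries ade6-m210, so classic mutants should be faint pink to nearly white. Shades differ between labs, so I will check against a clr4∆ ade6-m210 streak grown with the batch. I will pick the palest colonies as planned and confirm them by RT-qPCR of the reporter.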